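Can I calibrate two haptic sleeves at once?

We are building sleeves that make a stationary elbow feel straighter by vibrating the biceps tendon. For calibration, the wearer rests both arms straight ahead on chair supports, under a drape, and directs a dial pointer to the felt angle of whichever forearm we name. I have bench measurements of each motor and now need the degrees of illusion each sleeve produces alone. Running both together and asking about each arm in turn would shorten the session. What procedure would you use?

Running them together in that posture will probably underrate them. Asking about one forearm does not stop the brain from using the other, and aligned arms seem to be judged partly by the difference between their spindle signals. Most of the illusion survives equal vibration, but expect to lose 2–3°, around a fifth.

The main fix is to angle the unjudged forearm about 90° out to the side without changing its elevation. Its influence then becomes very small. Confirm this on your chair before relying on it.

Keep the judged sleeve active in four conditions: the other arm parallel or outward, with its sleeve on or off. Give each at least three repeats in random order.

For every trial, have the wearer tense both elbow flexors at the test angle for three seconds at 30–50% effort, so that the spindles start alike. Take a resting dial reading, apply 70–80 Hz at about 1 mm for 30 seconds, and read again with the motors running. Wait for the resting reading to recover between trials, because a sleeve switched off 30 seconds ago can leave most of its effect behind.

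Using degrees above horizontal, calculate:

Illusion = resting reading − vibrated reading.

Loss = one-sleeve illusion − two-sleeve illusion.

Find each wearer's loss in both postures, and test whether the parallel loss is greater through the repeated-measures interaction of posture and vibration. Use the pilot spread of these paired differences to recruit enough people to detect 2°.

Rotation could shift a sleeve, so also check that the other arm's own illusion is similar in both postures. For a check that controls drift, run both sleeves with parallel arms, take a reading, then stop or continue the other sleeve for 30 seconds. Stopping should leave about 3° more felt extension.

The evidence is slim and concerns right arms in young men, so verify each side. Recalibrate for short pulses or for visible or moving arms.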